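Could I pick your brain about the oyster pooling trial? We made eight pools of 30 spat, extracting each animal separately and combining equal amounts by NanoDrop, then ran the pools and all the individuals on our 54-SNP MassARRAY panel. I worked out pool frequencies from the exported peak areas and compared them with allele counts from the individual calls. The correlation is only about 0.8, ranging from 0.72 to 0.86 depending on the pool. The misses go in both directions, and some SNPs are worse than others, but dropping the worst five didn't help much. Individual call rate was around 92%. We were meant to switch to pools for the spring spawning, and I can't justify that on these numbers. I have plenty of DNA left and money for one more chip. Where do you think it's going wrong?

My first suspect is uncalibrated peak areas, since background and unequal allele signal skew each assay differently. You can test that for free. In individuals and pools, subtract each peak's exported area uncertainty from its area, set negatives to zero, drop near-empty assays and calculate B/(A + B). Check that homozygote clusters tighten and rare alleles survive in pools, since subtraction could erase weak real peaks.

Then, for each SNP, map the AA, AB and BB means to 0, 0.5 and 1 and interpolate pools linearly, clamping at the ends. Homozygotes can sit far from 0 and 1, so correcting only heterozygote imbalance is not enough.

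Next, check the individual calls. Oyster null alleles are common, and your missing 8% may not be random, so compare again using only well called SNPs without heterozygote deficits.

Remaining error probably reflects unequal DNA contributions, since NanoDrop also reads RNA and contaminants. Requantify with PicoGreen, rebuild the pools, and spend the chip on old and new pools with four PCR replicates each. That separates pooling error from assay noise.

Judge by absolute frequency error, aiming for about 0.03 to 0.05. If you miss that, stay with individuals this spring.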